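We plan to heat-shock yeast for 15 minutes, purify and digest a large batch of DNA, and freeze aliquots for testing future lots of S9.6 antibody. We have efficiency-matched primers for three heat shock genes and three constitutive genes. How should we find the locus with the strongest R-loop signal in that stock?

Unequal amplification is the usual concern when ranking loci, but your primers are matched.

Your material does undergo purification, which can remove delicate structures preferentially. Yeast stress granule preparations can lack a protein seen in cellular foci, probably because lysis shakes it loose. Newly induced hybrids probably get lost too, which is why questions about their presence in cells call for crosslinking tagged RNase H1.

Your question, though, concerns what remains in the tube. A hybrid lost in extraction is no use for testing antibodies, so its low rank would be correct.

Use ordinary DRIP. Thaw an aliquot, immunoprecipitate with your current S9.6 lot, and choose the locus with the highest RNase H-sensitive percent input.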